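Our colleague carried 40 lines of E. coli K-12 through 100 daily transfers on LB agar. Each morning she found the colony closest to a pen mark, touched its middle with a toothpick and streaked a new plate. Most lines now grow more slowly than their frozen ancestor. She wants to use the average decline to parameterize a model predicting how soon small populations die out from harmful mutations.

The decline is not ready for the model. Her colonies were chosen at random, but her cells always came from the starved center, which is thought to favor survival over speed. Repeated center picking yields slower, hardier lines than edge picking, so her model could predict extinction too early.

No general correction factor is known. She should report the picking position, compare heat and ethanol survival with the ancestor's, and obtain the parameter from new lines.

For these, she can keep marking plates before inoculation. At a fixed age, she should lift all of the nearest isolated colony, rim included, vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain, and promptly streak the mixture. This is the essential change, because every viable cell then has the same chance of continuing the line.

Occasional dilution plating will give viable cells per colony, N. Dividing the decline per transfer by log₂N gives the approximate decline per generation. Faster mutants still gain during colony growth, so she should simulate that remaining selection before forecasting extinction.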